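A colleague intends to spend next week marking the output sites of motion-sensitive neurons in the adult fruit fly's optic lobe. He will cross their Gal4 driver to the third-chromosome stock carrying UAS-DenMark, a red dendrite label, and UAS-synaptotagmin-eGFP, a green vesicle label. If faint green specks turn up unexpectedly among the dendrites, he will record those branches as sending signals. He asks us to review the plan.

That record could credit the dendrites with green that is not theirs. In adult flies, this stock stains the subesophageal zone with different taste projection neuron drivers, whether those cells have dendrites or terminals there. The optic lobe is an unsettled case, but similar staining would give him false output sites.

He should also cross the stock to flies lacking Gal4 and process several progeny brains beside his own, matching reporter copy number and imaging settings. Any shared pattern is background, and only signal clearly above the control range at that location stays under consideration.

Even with blank controls, he should next try a third-color membrane label, ideally in single-cell clones. The specks must follow the branches in single optical sections. An independent release-site marker, such as tagged Bruchpilot-short with its own driverless control, must label those branches too.

"Do we actually know what makes that green?" he asks.

Not for certain. Stray reporter expression, possibly without Gal4, is the best guess, ahead of other labeled neurons, spillover into dendrites or real synapses. He will set up both crosses together.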